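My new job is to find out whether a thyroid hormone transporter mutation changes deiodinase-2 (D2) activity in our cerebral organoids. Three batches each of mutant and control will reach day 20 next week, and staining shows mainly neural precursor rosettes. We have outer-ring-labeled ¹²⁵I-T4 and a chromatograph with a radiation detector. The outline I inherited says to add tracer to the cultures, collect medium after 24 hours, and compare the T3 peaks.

T3 shows up in medium only if it survives and gets out of the cells that made it. Organoids at this stage can have active D2 and release none that I could detect, so both genotypes might look inactive. Precursors may hold T3 on μ-crystallin, although that is untested, and their deiodinase-3 (D3) may destroy it. I therefore need to sonicate the tissue, protect the product with unlabeled T3, and extract the entire reaction.

These are my starting conditions, which I will pilot.

1. I will clean up the tracer on LH-20 that morning and wash several pools per batch in cold PBS. Every harvest must fall on day 20, because activity climbs steeply around this age.
2. I will sonicate on ice in 0.1 M phosphate, 1 mM EDTA, and 0.25 M sucrose, set aside a protein aliquot, and then add dithiothreitol to 20 mM.
3. Each 200 µL reaction will get 50–100 µg protein, about 100,000 cpm tracer, 1–2 nM T4, and 10 nM unlabeled T3 to compete for D3.
4. I will incubate samples and tissue-free blanks for 1–3 hours at 37°C.
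5. After adding two volumes of cold methanol, I will spin, dilute the supernatant with 20 mM ammonium acetate, and inject it.

My rate is 2 × blank-subtracted fraction of counts in T3 × total pmol T4 ÷ (mg protein × hours), with the two covering label lost as iodide. I will average pools within batches and keep T4 identical across genotypes.

The pilot must show linearity with time and protein, under 20% T4 consumption, and roughly equal gains in T3 and iodide. If I see T2 or reverse T3, I will add more unlabeled T3. Conversion should fall with 100 nM unlabeled T4 and largely withstand 1 mm propylthiouracil, meaning a 1 millimolar final concentration.

This will tell me about enzyme capacity. It will not tell me how much T3 the living mutant cells make.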